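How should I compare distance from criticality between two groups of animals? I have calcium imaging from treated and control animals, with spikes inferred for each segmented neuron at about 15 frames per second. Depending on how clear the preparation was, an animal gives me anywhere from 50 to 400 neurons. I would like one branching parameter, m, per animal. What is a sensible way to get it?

**Best answer:** Compare animals at one common neuron count. Multistep regression tolerates randomly missed spikes, but summing a fixed subset of cells into slow frames biases m downward, severely below roughly 100 neurons. Sparsely recorded animals then look less critical.

Sum spikes into A(t), regress A(t+k) on A(t), and fit the slopes to r_k = b·m^k. Repeat on random neuron subsets and plot m against count. Blind to group, choose a count where the curves level off, provisionally 125 or more, and average repeated draws there. Exclude and report animals below it. That threshold comes from one model, so trust your own curves.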